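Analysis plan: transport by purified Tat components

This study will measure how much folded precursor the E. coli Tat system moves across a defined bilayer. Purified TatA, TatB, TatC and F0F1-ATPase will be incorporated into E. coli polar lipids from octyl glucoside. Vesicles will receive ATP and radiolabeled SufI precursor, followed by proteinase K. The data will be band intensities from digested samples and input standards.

The primary estimate will come from vesicles supplemented with purified E. coli MPIase. This glycolipid appears to recruit precursors to the membrane, and TatABC, phospholipids and ATPase give essentially no transport without it. Neither commercial lipids nor extracts of active membranes reliably supply enough.

Donor liposomes will carry MPIase and dioleoylglycerol, each at 25% of phospholipid. Mixing proteoliposomes and donors 4:1 by phospholipid will give about 5% each. We will fuse them through three rounds of freezing, thawing and sonication, then extrude through 0.4 µm pores.

The endpoint is protected substrate divided by input, with each intensity first divided by the fraction loaded. Precursor-sized bands will count, because signal cleavage may be absent and scoring mature protein alone could miss transport.

The comparator will be vesicles fused with donors containing dioleoylglycerol but no MPIase. We will accept protection as transport only if it collapses without TatABC, without F0F1, with a protonophore, with detergent during digestion, and with a twin-lysine signal.

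We anticipate low activity. The approach rests on one laboratory's work, so we will also vary the MPIase dose.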